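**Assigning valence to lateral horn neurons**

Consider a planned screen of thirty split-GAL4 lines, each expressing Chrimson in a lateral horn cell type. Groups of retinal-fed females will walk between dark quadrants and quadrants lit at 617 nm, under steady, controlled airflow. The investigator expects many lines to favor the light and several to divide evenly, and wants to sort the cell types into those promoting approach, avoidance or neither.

A fly's position reflects both the activated neurons and its underlying response to the light. In these conditions, empty split-GAL4 flies carrying Chrimson favor the lit quadrants, whereas empty GAL4 flies do not. The pull is strong enough that most lines falling below the split control show only weaker attraction. An even division may therefore signal avoidance, while a positive score may signal nothing.

The essential step is to cross empty split-GAL4 to the screen's effector stock and run it among the lines in every arena, with matched rearing, retinal and lighting. For each group, average (light − dark) / total over the closing five seconds of two periods with opposite lighting patterns. Subtract the control mean from each line's mean, and test the differences with correction for thirty comparisons.

A low line could also just lack the control's bias. Retest it and the control with and without retinal. An equally large gap without retinal suggests a stock difference and calls first for another driver. Sort the cell types by their confirmed departures from empty split-GAL4.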